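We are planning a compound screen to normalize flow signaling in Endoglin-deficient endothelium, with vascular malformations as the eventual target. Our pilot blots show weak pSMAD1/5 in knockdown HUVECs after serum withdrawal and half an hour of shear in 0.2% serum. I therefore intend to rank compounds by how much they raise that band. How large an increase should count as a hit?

Establish the direction of the defect before setting a cutoff, because you could select compounds that worsen it. Your pilot medium contains little BMP9/10, which exaggerates dependence on Endoglin. With 20% serum, expect the early deficit to disappear and knockdown pSMAD1/5 to exceed control after a day of flow.

Repeat the pilot without starvation in 20% serum, harvesting static, low-shear and high-shear cultures at 30 minutes and 24 hours. Define hits by movement toward matched, flow-adapted controls, even if that means lowering the signal. The reversal remains unconfirmed in vessels, so check there before advancing compounds.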